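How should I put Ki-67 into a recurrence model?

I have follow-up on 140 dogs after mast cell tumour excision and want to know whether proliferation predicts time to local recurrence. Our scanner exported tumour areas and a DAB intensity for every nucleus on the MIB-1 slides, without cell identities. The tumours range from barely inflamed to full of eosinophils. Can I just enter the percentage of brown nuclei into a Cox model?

Rebuild the predictor first. Granulocytes often show faint, nonspecific DAB staining and can outnumber truly labelled tumour cells, so your hazard ratio could partly describe inflammation. Total positives per mm² would carry that contamination too.

Check that your regions omit ulcers, adnexa, large vessels and lymphoid aggregates, then bin nuclei by their central mean DAB. If 0 is darkest and 255 lightest, try boundaries of 70, 120 and 170 to separate strong, moderate, weak and negative. On inflamed slides, move the strong boundary until overlays show granulocytes excluded and clearly labelled tumour nuclei retained. Compare staining batches and manual counts, and freeze the settings before examining outcomes.

Enter **strong nuclei / tumour area in mm²** as a continuous predictor, since manual hotspot cutoffs will not transfer. Keep the percentage and class counts, because this measure misses paler cycling cells. Flag cases with more than one inflammatory cell per ten tumour cells and refit without them.

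Treat the prognostic result as exploratory. Dark nuclei are probably mostly tumour cells, but establishing that takes double labelling, such as KIT with Ki-67.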